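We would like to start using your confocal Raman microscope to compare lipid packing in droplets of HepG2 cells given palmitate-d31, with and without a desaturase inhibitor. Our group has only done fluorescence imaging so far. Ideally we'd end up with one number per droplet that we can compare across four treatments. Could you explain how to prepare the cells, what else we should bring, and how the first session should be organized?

I would measure live cells and use the width of the C–D stretch near 2100 cm⁻¹ as your number per droplet. It narrows as the labeled chains become more ordered, which is the likely effect of the inhibitor. Treat the first session as a half-day pilot.

1. Seed cells two days ahead on quartz or calcium fluoride, which give less background than glass, checking first that the thickness suits the objective. Use a thin collagen coat and aim for 50% confluence.

2. Dissolve palmitate-d31 with a slight excess of NaOH at 70 °C, then mix into fatty acid-free BSA at 37 °C, at about 3:1. Start with 100 µM for 16 hours, adding inhibitor an hour earlier. Match BSA and solvent across treatments, and check viability, since the inhibitor increases palmitate toxicity.

3. Bring duplicate samples, unlabeled cells, a blank substrate and HEPES-buffered medium without phenol red. Deuterated tripalmitin, measured solid and melted, provides ordered and disordered references. Leave out fluorescent stains, which can swamp the signal.

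4. Spend the first hour calibrating on silicon and measuring references and blanks. With a water immersion objective, try 532 nm, 10 mW and 5 seconds per droplet. Measure one droplet repeatedly, and lower the power if its spectrum changes.

5. Next, compare the two treatments you expect to differ most, taking point spectra from five droplets in each of ten cells. Raman maps are much slower than fluorescence images, so save them for illustration. Hold samples at 37 °C, including in transit, because cooling can crystallize saturated fat.

6. Before leaving, subtract a local baseline and check that repeat measurements vary less than the treatments do. If not, collect for longer.

For the full comparison, use three independent cultures and treat those as your replicates. If live work is impractical, fix in 4% PFA for 15 minutes without alcohol or detergent, and check one condition against live cells.

If you later want a graded reference scale, mix the phospholipids DPPC-d62 and DOPC, since blends of your labeled acid with oleic acid can miss the band shape of ordered droplets. Check the match in your own cells at your working temperature.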